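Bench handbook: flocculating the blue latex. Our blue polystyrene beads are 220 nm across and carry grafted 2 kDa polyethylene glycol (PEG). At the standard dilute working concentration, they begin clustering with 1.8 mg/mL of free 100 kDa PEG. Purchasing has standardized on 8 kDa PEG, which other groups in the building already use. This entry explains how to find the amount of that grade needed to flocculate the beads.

Most people would first scale by coil size or overlap concentration and try about 3–13 mg/mL. Those tubes will probably stay dispersed. Short chains need far more polymer on grafted beads, perhaps because they slip into the coating.

1. Multiply 1.8 mg/mL by 40–50 to get about 70–90 mg/mL. The factor already compares masses, so make no further molecular-weight conversion. It is supported only thinly, for one bead type, and serves to position the search.
2. Dissolve the PEG at 300 mg/mL, so that 1:1 mixing can comfortably pass the estimate.
3. Set up final doses of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Keep the standard bead concentration and stay near 20 °C, since both affect flocculation.
4. Watch for blue sediment, because short chains produce quick bulk separation without distinctive cluster shapes.
5. Add closer doses around the first positive tube to locate onset, or go higher if none responds.
6. Dilute the flocs below onset. Redispersion supports depletion as the cause.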